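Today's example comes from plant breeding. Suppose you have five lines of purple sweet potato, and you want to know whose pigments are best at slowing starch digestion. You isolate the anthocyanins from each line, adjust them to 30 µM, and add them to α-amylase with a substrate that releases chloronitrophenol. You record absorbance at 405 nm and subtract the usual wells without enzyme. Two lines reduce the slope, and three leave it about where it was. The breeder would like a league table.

Before you put those three at the bottom, you need a rate that doesn't depend on light. The reason comes from black carrot, whose anthocyanin preparations can make chloronitrophenol release look large enough to cover up real inhibition, even after HPLC. Perhaps accompanying compounds intensify the product's color, although that is unproven. A well without enzyme makes no product, so it couldn't reveal such an effect.

Does sweet potato do this? It may not. Purified blackcurrant pigments show their inhibition perfectly well by absorbance, and the picture varies from lab to lab. You have to check your own samples.

First, give the pigments an hour at assay pH, and keep them to about 50 µM or less, or their color will overwhelm the measurement. Calibrate the product with and without each preparation at that same pH. If the slopes disagree, convert each rate with its matching slope. Nobody should treat that as a validated cure.

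Now comes the important part, single-injection isothermal titration calorimetry. Bring about 1 mM substrate to 37 °C in the cell, with or without 100 µM pigment. Add enzyme in a single shot, to about 5 nM, tuning the amount so even slowed reactions finish. Follow the baseline-corrected power, P, until it dies away.

The area under that trace so far is Q, and the whole area is Qtot. Their ratio is the fraction of substrate consumed. So if you began with S0, what remains is S0 × (1 − Q/Qtot), and the rate is S0 × P/Qtot. Plot rate against what remains. An inhibitor makes the power trace start lower and last longer, while its area should stay about the same.

Run all five lines and a commercial reference inhibitor at equal concentrations, then repeat at 30 µM so dose can't explain a disagreement. If inhibition shows there only as heat, build the table from calorimetry. Constants and mechanisms would take a fuller concentration series.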